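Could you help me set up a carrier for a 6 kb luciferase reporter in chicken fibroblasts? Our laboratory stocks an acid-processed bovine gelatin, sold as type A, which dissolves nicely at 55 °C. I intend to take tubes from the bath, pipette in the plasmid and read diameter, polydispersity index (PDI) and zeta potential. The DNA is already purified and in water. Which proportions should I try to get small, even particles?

Before choosing proportions, let the gelatin cool to about 37 °C. It needs heat to dissolve, but combining it with DNA at 55 °C can more than double the diameter and greatly broaden the distribution. Tight packing may require helical structure that gelatin loses above roughly 40 °C, although that explanation is unproven.

1. Dissolve the gelatin at 55 °C in purified water at about pH 6, without added salt.
2. Dilute the plasmid to 100 µg/mL. Multiply that concentration by each desired mass ratio to get the gelatin concentration, so that 40:1 needs 4 mg/mL. Prepare a series from 20:1 to 100:1.
3. Stand both solutions in a 37 °C bath until the liquids themselves reach that temperature.
4. Pipette the DNA into the same volume of gelatin and vortex at top speed for one minute.
5. Take your three readings and find where zeta potential crosses zero. Expect aggregates there, possibly over a micrometre across. Select a tested ratio a little to either side that gives 150–200 nm and a PDI around 0.2. Never assume that the midpoint of two good ratios is also good.
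6. To prepare the finished particles for culture, hold them at 55 °C for 30 minutes and at 0 °C for 5 minutes, four times in all. This stabilizes them without chemicals that might bond to your reporter DNA.
7. Use nanoparticle tracking to count them before and after four hours in medium at 37 °C, alongside an uncycled portion.

These conditions rest on porcine gelatin of about 230 Bloom, so treat them as a starting point for your bovine material. Compare mixing at 23, 37 and 55 °C at one ratio away from neutrality. The case for avoiding hot mixing is much firmer than the case for preferring 37 °C to room temperature.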